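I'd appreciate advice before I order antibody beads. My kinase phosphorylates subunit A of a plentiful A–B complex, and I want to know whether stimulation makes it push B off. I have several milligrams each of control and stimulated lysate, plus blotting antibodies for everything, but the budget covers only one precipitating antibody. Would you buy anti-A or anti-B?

A pulldown describes whichever population its bait belongs to, and most copies of a plentiful complex may have no kinase attached. With either subunit as bait, the visible loss is roughly the fraction attached times the fraction of those losing B. A dramatic local change can look like nothing.

Buy an antibody against the kinase, one that recognizes it regardless of phosphorylation.

First, check that it recovers A above an IgG control in your buffer. Support for this strategy comes mainly from Akt, and your kinase might bind too fleetingly. Then precipitate from both lysates and probe for kinase, A and B, giving the eluates their own exposure and verifying that inputs match.

Your key number is B/A. If it drops while A/kinase stays level, the kinase-associated material has changed composition. If A and B drop in proportion, less complex is binding. Follow up with a kinase inhibitor, and remember that a preference for free A could also lower B/A.

I would choose anti-A only if you need the cell-wide answer or expect separated subunits to build up after release.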